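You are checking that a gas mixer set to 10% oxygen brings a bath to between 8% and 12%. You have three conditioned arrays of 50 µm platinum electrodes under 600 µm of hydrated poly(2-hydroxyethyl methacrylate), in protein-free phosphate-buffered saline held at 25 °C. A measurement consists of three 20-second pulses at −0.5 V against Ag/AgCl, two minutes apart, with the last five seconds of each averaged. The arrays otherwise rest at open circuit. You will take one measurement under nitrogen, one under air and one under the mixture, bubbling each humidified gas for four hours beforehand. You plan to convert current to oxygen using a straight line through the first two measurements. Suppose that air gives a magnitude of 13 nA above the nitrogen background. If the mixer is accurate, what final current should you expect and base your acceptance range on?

Air contains 20.9% oxygen, so a proportional response would put the mixture at 10/20.9 of the air signal. Humidification dilutes both gases by the same three percent or so and cancels from that ratio. What I have to judge is whether anything makes the electrodes respond differently at the two oxygen levels.

The gel stores oxygen and slows its movement, so it could retain some memory of the preceding air. Taking a diffusion coefficient of order one millionth of a square centimetre per second, thickness squared divided by diffusivity is about an hour, and the slowest relaxation time is about 0.4 of that. Four hours is ample, even if diffusion is somewhat slower. A 20-second pulse may not reach steady state, and two minutes may not erase all local depletion, but diffusion is linear in concentration. Identical pulse sequences therefore preserve the ratio.

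Reducing oxygen also generates hydroxide, and the gel hinders the phosphate that would neutralise it. Could a larger pH rise under air suppress that calibration point? Air-saturated saline holds only about 0.25 mM oxygen, which gives hydroxide on the millimolar scale against roughly 10 mM phosphate in ordinary PBS. Some local rise is plausible, but at −0.5 V platinum has enough driving force to remain near the transport limit even after a shift of a few pH units. Chloride adsorption is common to all three measurements, there is no protein to foul the surface, and conditioned electrodes polarised for only a minute per measurement have little reason to drift substantially.

None of this justifies a correction to the straight line. I expect a final magnitude of about 6.2 nA above the nitrogen background, and I would accept 5.0 to 7.5 nA above that background, corresponding to 8% to 12%, scaling each array to its own air reading. I would not be surprised by an error of a few tenths of a nanoampere, but that is comfortably inside this window, so I would run the check as planned.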